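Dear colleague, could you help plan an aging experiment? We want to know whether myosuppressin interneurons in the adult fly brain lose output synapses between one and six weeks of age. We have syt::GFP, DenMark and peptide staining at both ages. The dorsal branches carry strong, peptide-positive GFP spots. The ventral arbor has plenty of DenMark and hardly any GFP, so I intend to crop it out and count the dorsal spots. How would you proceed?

Keep the ventral arbor, because it may make synapses that your reporter misses. Syt::GFP can predominantly mark peptide-filled dense-core vesicles, so even intense dorsal spots do not establish sensitivity to clear vesicles.

1. Image nsyb::GFP alongside peptide and DenMark at both ages.
2. Treat ventral nsyb::GFP puncta lacking peptide as candidate outputs, and count peptide stores separately.
3. Verify candidates in immunogold-labeled serial electron micrographs, requiring clear-vesicle clusters or a dense bar across from a postsynaptic thickening.

The last step matters because evidence for this bias comes from a single neuron class.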